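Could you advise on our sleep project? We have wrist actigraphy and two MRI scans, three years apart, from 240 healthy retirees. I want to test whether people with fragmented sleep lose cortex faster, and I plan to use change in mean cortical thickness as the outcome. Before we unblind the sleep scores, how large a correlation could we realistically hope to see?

Expect the true correlation multiplied by the square root of your change score's reliability, at best. Whole-cortex averaging offers little protection, because it reduces genuine slope variance and error about equally, leaving roughly a typical region's reliability.

For your interval, calculate S/(S + E/4.5) from longitudinally processed scans. S is the variance of adjusted annual percentage slopes in comparable adults scanned at least four times over more than four years. E is half the variance of percentage differences between separate-day rescans. Draw both from several cohorts, since estimates travel poorly, and report a range.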